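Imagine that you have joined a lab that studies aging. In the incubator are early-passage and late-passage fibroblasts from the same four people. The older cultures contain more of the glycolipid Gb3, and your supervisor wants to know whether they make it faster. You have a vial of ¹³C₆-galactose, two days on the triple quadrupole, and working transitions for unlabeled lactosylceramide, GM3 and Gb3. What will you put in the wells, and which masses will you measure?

A heavy lipid peak appears only when a cell has heavy sugar available and is actually building lipids. Most of us think about the first requirement and remove glucose so that it cannot compete. Yet labeling reportedly falls sharply, even in low-glucose DMEM. The likely reason, still untested, is that fibroblasts burn galactose poorly and need glucose for energy and building materials.

So leave glucose at 25 mM, skip starvation, add 2.5 mM tracer, and harvest several times between 7 and 38 hours. This advice rests on a qualitative observation. You can test it by holding tracer fixed for a day at 0, 5 and 25 mM glucose, then comparing labeled fraction and labeled amount per milligram of protein.

Now, which masses? An epimerase passes label from UDP-galactose to UDP-glucose, even with all that glucose around. Expect roughly seven in ten labeled lactosylceramide and GM3 molecules, or more, at M+12. Count M+6 and M+12 for both, and include M+18 as well for Gb3. Then compare relative incorporation between passages at matching times.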